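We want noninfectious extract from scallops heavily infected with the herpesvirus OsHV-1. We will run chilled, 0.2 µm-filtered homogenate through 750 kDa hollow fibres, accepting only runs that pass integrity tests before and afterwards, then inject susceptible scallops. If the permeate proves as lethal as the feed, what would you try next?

Most people would suspect a broken fibre, but your integrity tests cover that. I would look at using an all-or-none outcome to judge a reduction. Once an effect is near its limit, its driver can fall a long way unnoticed. Chemical labelling of an ion channel can barely slow when most active reagent is removed, probably because exposure of the site limits the rate.

Your scallops might likewise conceal substantial virus removal, making filtration seem useless. With oysters, 750 kDa can pass about 5% of OsHV-1 despite its size, and that can kill about as well as the full dose, probably through saturation.

For scallops this remains a suspicion, so compare feed and permeate by qPCR. Then try 500 kDa, the largest cutoff giving nonlethal filtrate in the limited oyster evidence. Inject volume-matched permeate, feed and seawater into separate groups, and go tighter if infectivity persists.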